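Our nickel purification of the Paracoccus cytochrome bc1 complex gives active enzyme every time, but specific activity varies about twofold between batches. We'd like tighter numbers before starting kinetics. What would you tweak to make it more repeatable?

I'd first standardise detergent exposure, because bc1 loses activity as bound lipid is stripped away. Assuming you use DDM, solubilise at a fixed ratio and protein concentration, around 1 to 1.5 g per gram at 10 mg/ml. Keep the column load, wash volume and timing constant, with about 0.02% DDM, and remove imidazole promptly.

Express activity per cytochrome c1 or b from difference spectra, since total protein varies with purity. Assay a frozen reference aliquot alongside each batch, using fresh quinol and subtracting the antimycin-insensitive rate.

As a quick test, preincubate your best and worst batches with phospholipid. If the gap closes, add lipid routinely. If it doesn't, check for Rieske subunit loss on a gel. For the kinetics, pool good batches and freeze single-use aliquots in glycerol.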